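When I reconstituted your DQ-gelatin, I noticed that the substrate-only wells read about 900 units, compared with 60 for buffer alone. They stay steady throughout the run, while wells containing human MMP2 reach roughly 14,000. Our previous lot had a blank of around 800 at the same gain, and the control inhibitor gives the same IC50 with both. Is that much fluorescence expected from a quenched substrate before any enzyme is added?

Yes, that is expected, and your numbers describe a healthy assay. DQ-gelatin is so heavily labelled with fluorescein that neighbouring dyes quench one another, but the quenching is never complete, so intact substrate always reads above buffer. After subtracting buffer, your MMP2 wells are about 17 times the substrate blank, which is plenty of working range.

The steady blank is the most useful sign, because contaminating protease or ongoing breakdown would make it climb during the run. A shift from 800 to 900 is small enough to come from lot differences in labelling or from reconstitution, and the matching IC50 shows that the two lots perform alike for your purpose. You can carry on with this one.

Keep substrate-only wells on every plate and subtract their mean at each time point, then take rates from the early, linear part of the curve. A constant background does not alter the slope. If you change the substrate concentration, run a matching blank, since the background will change with it. For new inhibitors, include a compound plus substrate well without enzyme to catch any fluorescence or quenching from the compound itself.

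To keep the blank where it is, protect the stock from light, freeze anything for long-term use in single-use aliquots, and make working dilutions on the day. It would only be worth investigating if the blank began rising within a run or crept up substantially over weeks at the same gain. In that case, try a fresh aliquot in fresh buffer first.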